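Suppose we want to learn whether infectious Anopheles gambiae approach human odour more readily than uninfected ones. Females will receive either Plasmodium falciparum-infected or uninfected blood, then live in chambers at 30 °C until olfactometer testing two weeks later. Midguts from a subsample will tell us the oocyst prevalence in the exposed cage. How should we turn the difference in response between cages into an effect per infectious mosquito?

If only infectious females change behaviour, by an amount d, the cage difference is p × d, where p is the infectious share.

Becoming infectious requires oocysts and then salivary gland sporozoites. Once gland prevalence plateaus, p therefore equals oocyst prevalence times the fraction completing that second step.

For one laboratory pairing of these species, that fraction approaches 100% at moderate temperatures but is roughly one-seventh under uninterrupted 30 °C. Substituting oocyst prevalence for p would there shrink d sevenfold.

Dissect glands after testing, and divide the cage difference by measured gland prevalence.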